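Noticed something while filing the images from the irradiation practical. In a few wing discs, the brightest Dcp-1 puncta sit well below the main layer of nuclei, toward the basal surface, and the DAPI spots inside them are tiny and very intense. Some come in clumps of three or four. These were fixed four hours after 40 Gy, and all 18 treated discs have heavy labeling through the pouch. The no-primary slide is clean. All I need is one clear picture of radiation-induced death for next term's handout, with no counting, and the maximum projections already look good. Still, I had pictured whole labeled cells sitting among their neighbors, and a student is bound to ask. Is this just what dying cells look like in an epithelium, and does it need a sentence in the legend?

Yes, that is just what apoptosis looks like in a wing disc. Dying cells shrink, condense their chromatin, break into fragments and are pushed out basally, so by four hours after 40 Gy much of the Dcp-1 signal lies beneath the living nuclei. The tiny, intense DAPI spots are pyknotic nuclei or their fragments, and a clump may be one fragmented cell or several corpses together.

It deserves a sentence, and your existing images are all you need:

1. Use your best maximum projection, making sure it includes the basal slices, and add a scale bar.
2. Add an enlarged inset of one clump from a single slice, because projection can bury the small DAPI spots under healthy nuclei. Green and magenta work well on screen, while grayscale survives photocopying better.
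3. For the legend, you could write: "Wing disc four hours after 40 Gy, stained for cleaved Dcp-1 and DNA (maximum projection). Apoptotic cells shrink, fragment and are extruded basally, so they appear as bright puncta and clusters, often containing condensed DNA, rather than as whole cells."

For the student who asks, keep an XZ view from the same stack handy. Orthogonal Views in Fiji gives you one in seconds and shows the corpses lying under the epithelium.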